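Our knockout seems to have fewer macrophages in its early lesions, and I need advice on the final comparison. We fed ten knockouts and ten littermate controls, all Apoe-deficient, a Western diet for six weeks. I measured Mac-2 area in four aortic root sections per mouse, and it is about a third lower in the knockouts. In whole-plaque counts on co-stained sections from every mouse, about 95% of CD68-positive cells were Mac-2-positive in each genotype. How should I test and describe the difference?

A quick test on all eighty sections would overstate your precision, because sections from one mouse are not independent. Average them first, leaving ten values per genotype.

The marker itself is sound here. Mac-2 gives a distorted comparison when many macrophages lack galectin-3 and that share differs between groups, as can happen with advanced plaques, lipid lowering or some gene deletions. Your counts show that it labels nearly all CD68-positive cells, equally in both genotypes. The lower area can therefore be read as lower macrophage content, with no adjustment or further staining.

Plot the individual mice and compare the groups with Welch's t-test, provided the distributions look reasonable. Give the effect size and its 95% confidence interval. Show both absolute Mac-2-positive area and its percentage of plaque area, so readers can distinguish smaller lesions from lesions less rich in macrophages. If the analysis supports the difference, say that early lesions in the knockout have lower macrophage content as measured by Mac-2, and include your overlap counts in the methods.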